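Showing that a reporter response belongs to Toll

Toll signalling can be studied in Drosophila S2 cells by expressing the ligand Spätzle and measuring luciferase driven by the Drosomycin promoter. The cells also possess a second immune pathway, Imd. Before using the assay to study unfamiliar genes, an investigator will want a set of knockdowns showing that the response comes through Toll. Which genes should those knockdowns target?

Silence MyD88 to block the response, and silence Imd as the control that should spare it. Relish, the NF-κB factor of the Imd pathway, looks like an equivalent negative control. Yet in at least one S2 stock its knockdown lowers the Spätzle-induced signal while Imd knockdown has no effect. A sound assay can thus appear nonspecific.

Findings for Relish vary among laboratories, so test the stock in hand. Run GFP, MyD88, Imd and Relish dsRNAs in triplicate, with and without Spätzle. One suitable format is 0.4 μg dsRNA per 1.2×10^5 cells in 96-well plates at 26°C, added with the plasmids, including a normaliser, and read at 48 h. Relative to GFP, MyD88 dsRNA should prevent induction and Imd dsRNA should preserve it. In separate wells lacking Spätzle, verify that Imd and Relish dsRNAs suppress an Attacin A reporter after 4 h with heat-killed E. coli.

Then compare normalised Drosomycin signals in the Spätzle wells. Accept Relish as a negative control if it matches GFP, and stay with Imd if it falls below.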